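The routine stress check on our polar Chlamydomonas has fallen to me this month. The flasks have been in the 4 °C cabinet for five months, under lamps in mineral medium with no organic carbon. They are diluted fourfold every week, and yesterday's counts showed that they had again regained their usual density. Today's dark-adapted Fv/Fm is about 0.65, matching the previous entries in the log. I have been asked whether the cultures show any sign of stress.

Five months in the cold would concern me if the cells had been sitting idle, because stored algae can retain a normal Fv/Fm after electron transport becomes undetectable. These cultures, however, regrow fourfold each week with light as their only energy source, so they are plainly photosynthesising. I can use Fv/Fm = (Fm − Fo)/Fm as an ordinary stress indicator and compare it with earlier readings taken after the same dark adaptation. It has not fallen, so I will record that this check shows no sign of photosystem II stress.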